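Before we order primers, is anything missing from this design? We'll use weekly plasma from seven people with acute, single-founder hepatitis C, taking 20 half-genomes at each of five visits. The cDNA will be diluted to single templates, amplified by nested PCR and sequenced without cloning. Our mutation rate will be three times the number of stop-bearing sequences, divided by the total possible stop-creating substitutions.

PCR error is the usual objection, but direct sequencing of single-template products largely removes it. I'm more interested in your numerator, which counts the bearers of a change to learn how often it originates. Those numbers agree only if no bearer passes it on.

A stop ought to guarantee that, yet in infected people it doesn't always. Defective hepatitis C genomes can carry on, probably using proteins from intact genomes in the same cell. One found in weeks one, three and four would be entered as three mutations, and your rate would come out high. No fixed factor corrects for this.

Count an identical stop once per person, across all five visits. With 100 genomes, about 500 possible stop-creating changes each and a rate of 3×10⁻⁵, you'd expect only 0.00025 coincidentally matching pairs, so almost nothing real is lost.

That arithmetic fails at editing hotspots, so start by inspecting tryptophan codons for APOBEC3-pattern G-to-A excess. If present, handle those sites separately, joining repeats only where descent is supported. Then group the other stops by position and substitution within each person, and use the number of groups as your numerator. Leave the denominator alone, attach an exact Poisson interval, and show your original calculation for comparison.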